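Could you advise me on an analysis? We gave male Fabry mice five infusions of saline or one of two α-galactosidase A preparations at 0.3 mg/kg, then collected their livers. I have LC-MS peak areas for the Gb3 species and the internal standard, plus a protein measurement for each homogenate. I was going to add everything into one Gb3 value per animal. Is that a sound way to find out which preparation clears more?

Go ahead with total Gb3. Quantify each species against the internal standard, normalize to protein, and sum for each mouse. Report the ratio of geometric means between preparations with its confidence interval, along with each group's percentage of saline.

Totals become misleading in Fabry mouse kidney, where Gb3 carrying extra ceramide hydroxyls barely responds to enzyme and makes treatments look alike. There you would compare the non-hydroxylated sum and report the hydroxylated classes separately. Your samples are liver, which essentially lacks those species, so the total reflects clearance fairly.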